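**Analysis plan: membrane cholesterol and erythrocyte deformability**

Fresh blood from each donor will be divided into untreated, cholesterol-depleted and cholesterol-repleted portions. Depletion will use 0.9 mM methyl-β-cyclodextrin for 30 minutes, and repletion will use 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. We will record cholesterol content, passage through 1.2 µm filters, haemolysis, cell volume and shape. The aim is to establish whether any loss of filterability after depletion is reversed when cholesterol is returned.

**Definition of repletion.** Three quantities must return to the donor's untreated values: cholesterol content, domains per visible cell face, and rim fraction, calculated as rim domains / (rim + central domains). Content alone could pass cells that still lack cholesterol-enriched rim domains and still filter badly. As no validated cutoff exists, tolerances will be fixed beforehand from untreated replicate variation.

**Measurements in every portion**

1. Extracts of washed cells will be assayed to verify removal and replacement without excess.
2. The cholesterol probe mCherry-D4 will be prepared with 1 mg/mL albumin and cleared at 20,000 g for 10 minutes.
3. Living cells will be labelled in suspension (0.55 µM, 25 minutes, 20 °C) and gently washed.
4. Confocal imaging will immediately follow four minutes of attachment to poly-L-lysine, a medium change and four minutes of spreading. Temperature and spreading will be standardized because both alter domains.
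5. A second attached aliquot will receive BODIPY-sphingomyelin (0.75 µM, 15 minutes) to identify central domains.
6. Rim and central domains will be counted separately, with locations verified on unspread cells in uncoated chambers. Overall intensity will not be used, since binding occurs without domains.

**Decision rules.** A valid run must show rim domains before depletion and their loss afterwards. If all three criteria are met, filtration will be interpreted as a test of complete rescue. If only content and central domains return, we will report that, and poor filtration will neither exclude cholesterol's involvement nor establish nonspecific damage. Given normal haemolysis, volume and shape, those cells will serve to compare cholesterol amount with organization. Biconcavity, osmotic resistance and improved calcium levels will not substitute for imaging.

**Limitations.** Support for this approach is sparse and confined to room temperature and this regimen. Other regimens might restore the rim, which the same counts would reveal. Domains are scarcer at 37 °C, their causal role is unproven, and the probe may affect their position.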